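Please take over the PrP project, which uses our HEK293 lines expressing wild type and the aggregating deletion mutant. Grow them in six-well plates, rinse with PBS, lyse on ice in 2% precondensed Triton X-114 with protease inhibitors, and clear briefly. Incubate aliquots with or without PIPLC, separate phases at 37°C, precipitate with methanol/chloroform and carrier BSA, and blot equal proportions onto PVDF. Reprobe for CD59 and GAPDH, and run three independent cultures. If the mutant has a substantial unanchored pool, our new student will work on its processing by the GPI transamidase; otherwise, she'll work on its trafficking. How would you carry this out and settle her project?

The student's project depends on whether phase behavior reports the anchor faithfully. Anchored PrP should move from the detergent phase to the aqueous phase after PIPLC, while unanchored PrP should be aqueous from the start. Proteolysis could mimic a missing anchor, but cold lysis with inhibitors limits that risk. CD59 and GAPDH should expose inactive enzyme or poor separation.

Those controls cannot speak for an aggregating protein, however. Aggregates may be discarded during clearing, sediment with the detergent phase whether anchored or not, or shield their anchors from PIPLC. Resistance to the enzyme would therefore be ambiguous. Is an aqueous signal without enzyme any less ambiguous? A protein enters the detergent phase only if Triton X-114 can reach its lipid. Aggregates small enough to survive clearing could bury their anchors and remain aqueous although every molecule is anchored. That would look exactly like the unanchored pool being sought, with wild type and both controls behaving perfectly, and would send the student to the transamidase for no reason.

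The aggregates must therefore be taken apart before the first separation, since treating only the detergent phase would miss this material. Doing so before clearing also addresses pellet losses and enzyme access. The denaturant can inhibit PIPLC, so it must then be removed.

The experiment should proceed with two changes. First, treat lysate with 3 M guanidine for 45 minutes, then dilute and separate, blotting this first aqueous phase beside a native separation. Second, dilute the recovered detergent phase in fresh buffer to about 0.04 M guanidine before digesting and separating again, confirming that CD59 shifts. If the denatured mutant enters the detergent and leaves it with PIPLC, she should study trafficking. A substantial pool that stays aqueous despite denaturation, well beyond wild type, would favor the transamidase project.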